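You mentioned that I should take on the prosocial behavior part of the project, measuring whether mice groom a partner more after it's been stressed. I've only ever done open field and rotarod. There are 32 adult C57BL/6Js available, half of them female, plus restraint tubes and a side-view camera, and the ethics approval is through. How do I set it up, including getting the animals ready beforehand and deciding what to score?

Set them up as 16 same-sex pairs, and compare each pair's reunion after restraint with its reunion after separation alone. Use existing cagemates, especially for males, which may fight if newly paired. House them in pairs for at least a week, assign fixed observer and partner roles, and mark the tails. Handle them for three days, with 20 to 30 minutes daily in the filming spot.

Test in the home cage under dim light, at a consistent time, with no recent bedding change. Remove the nest and hopper so you can see, let the mice settle, and film a 15 minute baseline. Then take the partner to another room for 30 minutes of restraint or 30 minutes in a clean cage, return it and film for 15 minutes. Run the other condition about a week later, balancing the order within each sex.

Make your main measure the seconds the observer spends allogrooming, meaning licking or gently mouthing the partner's fur. Also score bouts, latency, sniffing, self-grooming, aggression and grooming by the partner, which helps separate directed care from general arousal. Score blind in BORIS, which is free, and analyze with the pair as the unit.

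Film one pair during habituation first, because grooming and sniffing are easily confused from the side. A mirror behind the cage helps a lot.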